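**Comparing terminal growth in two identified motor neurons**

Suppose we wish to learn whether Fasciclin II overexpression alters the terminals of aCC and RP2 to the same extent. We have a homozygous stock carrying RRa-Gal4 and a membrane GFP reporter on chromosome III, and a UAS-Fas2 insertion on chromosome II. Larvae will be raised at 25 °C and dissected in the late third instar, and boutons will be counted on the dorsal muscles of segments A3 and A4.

The dissected larvae must inherit the driver from both parents. Call the driver-GFP chromosome D and the effector U. At this age, D/+ animals show essentially only aCC, which ends on muscle 1. D/D animals also show RP2, adding terminals on muscles 2, 9 and 10. Simply mating the two stocks yields D/+ offspring, in which RP2 might seem indifferent to Fasciclin II merely because it received little extra protein.

1. Combine the chromosomes with double balancers to obtain U/U; D/D. An effector on III would instead have to be recombined onto D in females, with every transgene confirmed afterward.
2. Mate this line to D/D, producing U/+; D/D larvae.
3. If a parent remains balanced, sort offspring by Tubby or a fluorescent marker. An unmarked backcross of U/+; D/+ to D/D is a poor shortcut, as only a quarter of its progeny have the desired genotype.
4. Raise D/D controls lacking U alongside them. Muscles 9 and 10 receive a targeted input in these genotypes and cannot serve as untargeted controls.
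5. Stain a pilot batch for GFP and HRP at the chosen age and temperature. Locate RP2 posterior to aCC, and record the fraction of hemisegments labeled on each muscle.
6. Verify raised Fasciclin II in each neuron separately.
7. Count only boutons traceable to the neuron being scored, since these muscles have several inputs.

The pilot is necessary because the dosage effect rests on qualitative imaging of one recombinant stock, and results elsewhere are mixed. Other insertions or stronger reporters may behave differently. Homozygosity also doubles the reporter, so an unlabeled RP2 may still contain some Gal4. Finally, outcrossed embryos and first instars can express in both cells, so a single copy does not confine a manipulation to aCC throughout development.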